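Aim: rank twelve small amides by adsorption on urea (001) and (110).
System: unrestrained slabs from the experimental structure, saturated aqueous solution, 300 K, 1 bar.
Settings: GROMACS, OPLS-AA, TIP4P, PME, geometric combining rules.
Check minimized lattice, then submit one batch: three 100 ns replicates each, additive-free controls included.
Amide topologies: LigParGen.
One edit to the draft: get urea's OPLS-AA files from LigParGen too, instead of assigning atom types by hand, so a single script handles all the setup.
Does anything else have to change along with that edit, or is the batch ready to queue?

Urea enters LigParGen as a single molecule and comes out with OPLS-AA atom types but CM1A-derived charges. Those differ from the dedicated urea charges available through hand assignment, so the edit changes the physical model. For the amides, a consistent automated treatment is reasonable. Urea also has to hold together as a crystal, which depends on a close balance between lattice cohesion and hydration.

The new molecules are placed on experimental lattice sites and minimized. That can reveal gross packing errors, but minimization only finds a nearby local minimum, so even a crystal that is unstable at 300 K can pass.

Then the unrestrained slab meets water, and its molecules can stay put, disorder or dissolve. A solution saturated for real urea, or for the previous parameters, may be far from saturated for this model. The slab could thin, roughen or grow, with the two faces responding differently. The analysis would still return amide contact counts, but they might describe a surface that is no longer (001) or (110). I cannot tell from the settings whether this will happen. The additive-free controls would expose it, though in a single batch they would do so with 72 amide runs, or 7.2 microseconds, already committed.

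Geometric combining rules, PME and TIP4P are all compatible with these topologies, so I see nothing to change there.

I would change the submission order. Run one planned additive-free control per face first, for the full 100 ns, following the number of crystalline urea molecules in each layer. If that settles after initial surface relaxation and both faces remain ordered, keep LigParGen and queue the rest, counting those runs as controls. If either slab keeps changing or loses order, have the script read a fixed topology with the dedicated OPLS urea parameters, and release the amide runs only once that passes the same test.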